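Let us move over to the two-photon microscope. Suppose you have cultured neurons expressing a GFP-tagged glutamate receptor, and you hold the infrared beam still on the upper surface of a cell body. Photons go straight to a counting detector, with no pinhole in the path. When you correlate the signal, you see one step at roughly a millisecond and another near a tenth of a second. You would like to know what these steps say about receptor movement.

Many of you will call the first step blinking, since receptors cannot diffuse along the surface that quickly. But even a two-photon focus is over a hundred times deeper than the membrane. It also excites receptors moving on membranes inside the neuron, and a blinking fit counts those as surface molecules.

So write two diffusion terms:

G(τ) = (1/N)·P(τ)·[(1 − f)/(1 + τ/τslow) + f/((1 + τ/τfast)·√(1 + τ/(s²τfast)))] + G∞.

N is the apparent particle number, f the fast amplitude share, s the calibrated axial-to-lateral ratio, and G∞ the offset. Photophysics goes into P(τ) = 1 − T + T·exp(−τ/τT), with τT kept in microseconds. The dark fraction T may be tiny here.

Now change the observation volume. You have no pinhole, so underfill the objective to widen the focus, and recalibrate. Crossing a wider spot takes longer, whereas blinking keeps its pace at matched peak intensity. If τfast grows, it is diffusion. If it stays put, treat it as photophysics. Do run this test, because the interpretation comes from limited confocal work on other receptors.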